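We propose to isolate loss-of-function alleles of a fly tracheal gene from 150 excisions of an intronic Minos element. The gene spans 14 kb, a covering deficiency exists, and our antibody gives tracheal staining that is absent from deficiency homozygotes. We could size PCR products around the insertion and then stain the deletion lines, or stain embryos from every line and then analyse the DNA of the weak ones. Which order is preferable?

The order matters because the first test decides what the second ever sees. If it demands something that only typical positives possess, the others vanish without a trace. Electrophysiologists face this with small, fragile immune cells, whose genuine but tiny proton currents would probably often fail acceptance limits designed for robust cells.

With PCR first, your limit is a visible deletion near the insertion. Small or distant lesions would be rejected, and staining the survivors would seem to confirm that the screen worked perfectly.

I recommend the second order. A Minos line may show no detectable protein even though the element is entirely gone and the exons are intact. A short intronic deletion kilobases away is the suspected explanation, but only one allele supports this.

Stain homozygotes from every line together with positive and deficiency controls, and set your cutoff from the variation among control embryos. Do not let a normal-sized product justify dropping a line or making it your control. Keep reproducibly weak lines that fail to complement the deficiency, and sequence all 14 kb, including introns, against the parental chromosome.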